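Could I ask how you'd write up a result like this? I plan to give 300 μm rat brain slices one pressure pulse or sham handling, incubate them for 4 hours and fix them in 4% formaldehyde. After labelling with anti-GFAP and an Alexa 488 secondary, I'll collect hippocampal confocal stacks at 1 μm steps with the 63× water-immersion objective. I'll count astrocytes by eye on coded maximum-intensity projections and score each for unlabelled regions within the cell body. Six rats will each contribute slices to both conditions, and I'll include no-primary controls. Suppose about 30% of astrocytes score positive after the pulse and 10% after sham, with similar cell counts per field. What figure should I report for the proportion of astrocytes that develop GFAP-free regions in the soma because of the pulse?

What I notice first is that GFAP labels filaments and doesn't fill the cell, so even a healthy astrocyte can show a dark patch at its nucleus or between bundles. Could that account for your result? It may well contribute to the 10% in shams, but the same anatomy is present in both conditions, from the same rats, and you're scoring coded images by one rule. It gives you a background to subtract and wouldn't by itself triple the rate. The similar counts per field also argue against cells dropping out of one group's denominator.

So I'd report an excess of about 20 percentage points, or roughly one astrocyte in five. Calculate pulse minus sham within each rat, and give the mean and 95% confidence interval from those six differences.

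You could write: "At 4 hours, somatic GFAP-free regions were visible in maximum-intensity projections in about 30% of hippocampal astrocytes after the pulse and 10% after sham handling, an increase of about 20 percentage points attributable to the pulse."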